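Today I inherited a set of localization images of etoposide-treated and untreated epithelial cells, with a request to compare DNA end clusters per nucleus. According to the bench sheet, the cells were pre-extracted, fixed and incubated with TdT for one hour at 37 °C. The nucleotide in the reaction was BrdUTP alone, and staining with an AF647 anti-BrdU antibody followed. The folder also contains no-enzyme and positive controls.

An hour of tailing for a counting experiment makes me pause. Ends can go missing when TdT has to incorporate a bulky dye-dUTP alongside abundant natural dNTPs, which seem to go in much faster and produce tails with no label. In that case I would ask for new samples, labelled for 12 hours with 50 µM dye nucleotide and 10 µM dNTPs.

But this tube held only BrdUTP. It is a small analogue, it had no natural nucleotides to compete with, and the fluorophore arrived afterwards on an antibody. Any tail the enzyme made consists of the detectable nucleotide. I have no reason to import the overnight recipe.

I will analyse the images as they are. First I will confirm that the no-enzyme control is low and the positive control responds. Then I will segment nuclei, apply the same clustering settings throughout, subtract background and compare treatments across biological replicates. As usual, I will describe the result as detected DNA end clusters, since TdT can label other free 3′ ends besides double-strand breaks.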